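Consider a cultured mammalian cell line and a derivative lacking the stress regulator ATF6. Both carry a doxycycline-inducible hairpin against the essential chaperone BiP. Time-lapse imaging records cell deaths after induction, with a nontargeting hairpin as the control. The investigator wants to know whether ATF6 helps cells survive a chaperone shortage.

Take a simplified model in which knockdown creates a deficit d. A cell dies when its uncompensated deficit exceeds a tolerance T, and the protective pathway offsets at most b.

Knockout cells then die when d > T, whereas parental cells die when d > T + b. Below T, both live. Above T + b, both die. The lines differ only when T < d ≤ T + b. Variation among cells blurs these boundaries, but maximizing knockdown still risks overshooting the informative interval.

Since T and b are unknown, locate that interval experimentally. Expose parental cells to a doxycycline dilution series at fixed density and duration. Choose a dose at which survival just begins to fall clearly, indicating that protection is nearing its limit, and include the next lower dose. Test both lines at each, confirming comparable knockdown by qRT-PCR. For each line, calculate 1 − (survival with the BiP hairpin / survival with the equally induced control), and compare these losses.

The model is plausible rather than established, so check across doses. Shared heavy death calls for less inducer, and no response calls for more.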